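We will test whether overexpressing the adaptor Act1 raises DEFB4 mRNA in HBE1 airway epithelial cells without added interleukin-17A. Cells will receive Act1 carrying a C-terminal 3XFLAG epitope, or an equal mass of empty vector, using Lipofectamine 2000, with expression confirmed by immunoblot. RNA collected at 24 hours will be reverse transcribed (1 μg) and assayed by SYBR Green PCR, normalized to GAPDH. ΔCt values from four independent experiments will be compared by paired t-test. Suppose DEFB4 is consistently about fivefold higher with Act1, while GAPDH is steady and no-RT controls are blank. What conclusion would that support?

A fivefold increase corresponds to a ΔCt about 2.3 cycles lower with Act1, and a consistent shift of that size across four paired experiments should be significant. Steady GAPDH argues against a normalization artifact, blank no-RT controls exclude a meaningful contribution from DNA, and the empty vector accounts for the effects of lipid and plasmid delivery.

The construct does carry 3XFLAG, so we considered whether the tag could be responsible. It is a hydrophilic peptide of roughly 3 kDa with no known signaling activity, and to explain the result it would have to give Act1 an ability that the untagged protein lacks. A tag that disturbs folding or binding is much more likely to weaken activity, and DEFB4 induction is what Act1's normal role in linking the IL-17 receptor to TRAF6 and NF-κB predicts. The tag therefore does not change our reading.

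The result would support the conclusion that Act1 overexpression is sufficient to raise DEFB4 mRNA about fivefold in HBE1 cells at 24 hours without added interleukin-17A.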